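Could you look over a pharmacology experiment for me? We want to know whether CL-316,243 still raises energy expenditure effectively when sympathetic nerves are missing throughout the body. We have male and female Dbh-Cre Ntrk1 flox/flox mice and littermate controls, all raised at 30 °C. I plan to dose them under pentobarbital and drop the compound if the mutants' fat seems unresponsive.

Judge the compound in conscious animals. Your mutants can respond poorly under pentobarbital with brown fat that tests normal, and much of that shortfall depends on anesthesia. Settle them singly in metabolic cages at 33 °C for 90 minutes, give saline, then 1 mg/kg of drug. Average the induced expenditure across minutes 40–180 from saline, and compare genotypes within sex by ANCOVA with body weight. Most of the gap can disappear, although males may keep some. Before calling the fat unresponsive, test the drug on isolated brown adipocytes.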